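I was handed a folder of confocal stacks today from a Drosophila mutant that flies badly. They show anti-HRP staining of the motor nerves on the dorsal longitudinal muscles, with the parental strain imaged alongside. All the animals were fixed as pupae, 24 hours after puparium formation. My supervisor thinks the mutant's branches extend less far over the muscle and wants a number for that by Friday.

Is tracing enough for this? Length becomes misleading when it stands in for synaptic health in aging adults. HRP goes on labeling membrane after synapses deteriorate, so an old arbor can remain long or even grow while its boutons lose Synapsin and dPak. For that question I would need the percentage of boutons retaining each marker.

These animals, though, are early pupae. Their adult branches are still growing out, and they have no mature adult synapses to lose. I am being asked how far the neurons have extended, which is exactly what a membrane label shows. Ordinary tracing is the right measurement.

I will code the filenames, confirm that staging matches, and use the same muscle region and stack depth throughout, since a larger volume would contain more neurite. Then I will trace the branches, sum their lengths for each pupa, and compare genotypes with a two-sided test. On Friday I will report the difference with its confidence interval. If the mutant's arbors are shorter, I can say that they are less extensive at this stage.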